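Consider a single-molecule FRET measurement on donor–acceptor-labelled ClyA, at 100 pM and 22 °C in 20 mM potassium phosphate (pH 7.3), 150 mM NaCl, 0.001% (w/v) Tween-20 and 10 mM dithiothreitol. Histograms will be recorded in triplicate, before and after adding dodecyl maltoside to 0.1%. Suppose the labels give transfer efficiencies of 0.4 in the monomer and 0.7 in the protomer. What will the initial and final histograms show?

If your histograms were reproducible but misleading, the first place I would look is the starting buffer. ClyA converts to its protomer in response to detergent, and every initial sample already contains Tween-20, so premature conversion would repeat faithfully in all three measurements.

The concentrations argue against it, though. Your 0.001% Tween-20 is about 8 µM, compared with a critical micelle concentration of roughly 50 to 60 µM. Stabilising the protomer requires a micelle or membrane-like environment for its newly exposed hydrophobic segments, and you would need several times more Tween to supply that. A few bound detergent molecules are unlikely to do it. By contrast, 0.1% dodecyl maltoside is about 2 mM, more than ten times its critical micelle concentration of roughly 0.17 mM, so it should drive conversion effectively.

The other possibility is that protomers assemble, bringing several dyes together and distorting the final efficiency. At 100 pM protein, however, micelles outnumber ClyA molecules by roughly a hundred thousand to one, and association should be negligible during an ordinary measurement. The conformational change is unimolecular in protein, so dilution does not prevent it. Dithiothreitol also keeps any free cysteines reduced.

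You should therefore see an initial histogram dominated by a monomer peak near 0.4, and a final histogram dominated by a peak near 0.7 from individual, detergent-bound protomers, with the 0.4 population largely gone. Conversion is not instantaneous, so allow roughly tens of minutes and take the final histogram once it stops changing, since earlier ones may contain monomer and intermediate populations. Either histogram may also have the usual donor-only peak near zero unless you filter for an active acceptor.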